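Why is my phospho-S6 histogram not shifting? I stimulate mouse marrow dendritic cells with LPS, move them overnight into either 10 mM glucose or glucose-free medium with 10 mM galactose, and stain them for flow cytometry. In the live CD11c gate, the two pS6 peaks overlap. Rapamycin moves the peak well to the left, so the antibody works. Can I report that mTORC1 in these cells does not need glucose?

**Best answer:** You can't conclude that yet. In galactose, activated dendritic cells stop making the nitric oxide that blocks their respiration. They then make enough ATP to keep AMPK off, so mTORC1 stays on, whichever instrument reads it.

Repeat the staining with glucose lowered and no replacement sugar. After 8 hours of LPS in normal medium, wash the cells into 10, 2, 1 or 0 mM glucose with dialysed serum, and fix about 20 hours later. Expect pS6 to fall in live cells, and confirm that phospho-ACC, which reports AMPK activity, rises.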